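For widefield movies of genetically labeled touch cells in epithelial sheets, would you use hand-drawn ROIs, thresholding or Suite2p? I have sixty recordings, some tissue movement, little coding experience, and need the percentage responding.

I'd use hand-drawn ROIs in Fiji, after motion correction. Your percentage depends on counting every labeled cell, including silent ones. Suite2p's default detection finds cells by their activity, so it would inflate that number, while thresholding tends to merge neighbors and miss dim cells. Sixty recordings should take a few days by hand.

First, register each movie to an average of its prestimulus frames, using a plugin such as TurboReg or moco, and watch the result. If the sheet warps, use Suite2p's nonrigid registration through its graphical interface and export the corrected movies. Neither fixes focus changes, so exclude affected trials by a rule you set beforehand.

Draw ROIs around single cell bodies on the label channel or baseline average, ideally blind to condition, and save them in the ROI Manager. Use Multi Measure to export the traces, along with nearby cell-free background regions. In a spreadsheet, subtract the background and calculate ΔF/F against the few seconds before each stimulus.

A reasonable starting definition of a responder is a rise above three baseline standard deviations, lasting several frames within a fixed window, on at least two of three trials. Apply the same rule to stretches without stimulation to estimate false positives, and tighten it if needed before analyzing everything. Movement can mimic a response, so be suspicious of signals that start and stop exactly with the stimulus or also appear in a static label. If you ended recordings with high potassium, use that to define the viable cells for your denominator.

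Report the percentage per animal, with cell counts, because cells from one sheet aren't independent. If your sheets are mouse oral epithelium labeled with Atoh1-CreERT2, check the label against keratin 8 before calling them Merkel cells, since that driver can mark mostly other epithelial cells, which also respond to compression. Work through five recordings first, then use Fiji's macro recorder to automate the repetitive steps. If there are hundreds of cells per field, Cellpose with manual correction is a good substitute for drawing.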